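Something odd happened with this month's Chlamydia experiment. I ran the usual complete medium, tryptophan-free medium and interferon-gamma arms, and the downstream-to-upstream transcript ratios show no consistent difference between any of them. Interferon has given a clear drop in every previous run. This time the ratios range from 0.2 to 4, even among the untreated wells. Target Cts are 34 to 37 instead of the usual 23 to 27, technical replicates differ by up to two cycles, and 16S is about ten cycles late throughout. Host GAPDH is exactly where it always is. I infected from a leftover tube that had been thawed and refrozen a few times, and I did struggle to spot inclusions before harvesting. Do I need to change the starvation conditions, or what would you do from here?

Leave the starvation conditions alone and repeat with a fresh aliquot, because the infection almost certainly failed. Chlamydia loses infectivity with repeated freezing and thawing, and a ten-cycle delay in 16S means roughly a thousandfold less bacterial RNA. That fits the scarce inclusions, while normal GAPDH shows that the host cells, extraction and reverse transcription were broadly fine.

At Cts of 34 to 37 you have only a handful of templates per reaction, so sampling noise can explain both the replicate scatter and the ratios from 0.2 to 4. Record this run as a technical failure that says nothing about interferon. Rerunning the cDNA won't rescue it.

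For the repeat, I would do the following:

- Discard the leftover tube and take an untouched aliquot from −80°C, ideally from a batch that has worked before. Thaw it quickly, keep it on ice and use it promptly.
- If its titre is old or uncertain, infect with tenfold dilutions and count stained inclusions at 24 to 48 hours. Then use your usual MOI and infection procedure.
- Include a spare untreated well to stain before harvesting. At an MOI of 1, expect inclusions in roughly half to two thirds of cells. Judge by this well, since starvation makes inclusions small and hard to see.
- Test 16S and one upstream target in the untreated samples before running everything. Proceed if 16S is within about two cycles of normal, the target is back at 23 to 27, and replicates agree within half a cycle.

If a fresh aliquot also infects poorly, compare it with another batch on fresh, mycoplasma-negative cells. One batch failing points to the stock, while both failing points to shared storage or the infection procedure. Only if infection recovers and the interferon effect is still missing would I replace the cytokine and check the medium's tryptophan content.

When you next prepare stock, freeze it in SPG in single-experiment volumes so there are no leftovers.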